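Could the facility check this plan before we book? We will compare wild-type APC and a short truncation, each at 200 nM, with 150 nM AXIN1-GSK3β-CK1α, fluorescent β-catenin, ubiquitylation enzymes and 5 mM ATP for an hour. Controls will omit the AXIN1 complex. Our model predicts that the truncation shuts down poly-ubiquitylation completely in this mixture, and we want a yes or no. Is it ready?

Thanks for the details. Comparing proteins in a reaction running flat out gave me pause, since output can stay high despite a large loss of activity. In this mixture, AXIN1 and its kinases do so much alone that strong and weak APC variants look similar, which is why we partially inhibit GSK3 when ranking them.

That compression misleads only when the answer depends on degrees of activity. Your model predicts no product at all. A clear smear refutes it, whatever partial defect lies hidden, and a complete block would be obvious beside wild type.

Please go ahead as written, with the kinases uninhibited. We'll scan the β-catenin channel and score each lane against your control lacking the AXIN1 complex.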